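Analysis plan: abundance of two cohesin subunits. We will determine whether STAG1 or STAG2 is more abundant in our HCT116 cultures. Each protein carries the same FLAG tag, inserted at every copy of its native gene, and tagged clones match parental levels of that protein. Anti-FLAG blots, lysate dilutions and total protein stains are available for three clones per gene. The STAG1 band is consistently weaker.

We will normalize FLAG signals within the linear range to total protein and report the STAG1/STAG2 ratio, with a confidence interval calculated from log signals across clones. Had the proteins come from transfected plasmids, we would first compare both in a second vector with another 5′ untranslated region, since one backbone can restrict related coding sequences unequally. Here both are expressed from their own genes, whose regulatory sequences are part of the biology being measured. No vector contributes, so the direct comparison stands as an estimate of relative abundance in these cells.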